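Dear student,

Read hastily, a volunteer who keeps picking the worse of two buttons seems to be exploring. But if the rewards have just been swapped, that button is the one they had learned to love. The exploration score climbs with habit, and the most set in their ways can appear the most curious.

Or consider estimates of how strongly activity spreads among neurons. With slow imaging of a fixed group of cells, the estimate drops when the group is small. A difference in recording can pass for a difference between brains. In each field, something besides the advertised property moves the number.

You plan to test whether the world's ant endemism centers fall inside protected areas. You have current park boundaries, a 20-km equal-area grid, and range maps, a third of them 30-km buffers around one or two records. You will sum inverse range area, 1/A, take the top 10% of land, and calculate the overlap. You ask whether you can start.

Your number has a hidden contributor too, the state of our knowledge, and places can rise on that alone. Rarity is your equivalent of exploration or spread, and thin documentation is your habit or neuron count. An ant found once usually gets too small a range, so its collecting site shines. If collectors favoured parks, you will overstate protection. If they favoured unprotected roadsides, you will understate it.

Please change the weights first. Setting a minimum area near buffer size won't do, because the damping must reach the much larger ranges these ants may really occupy. Use 1/(A + 60,000 km²), which adds about twenty buffer areas. The constant comes from inspecting maps, so try a broad ladder from zero to 120,000. Before calculating overlap, settle on the lowest rung where isolated dots largely vanish and small, well-surveyed centers still stand.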